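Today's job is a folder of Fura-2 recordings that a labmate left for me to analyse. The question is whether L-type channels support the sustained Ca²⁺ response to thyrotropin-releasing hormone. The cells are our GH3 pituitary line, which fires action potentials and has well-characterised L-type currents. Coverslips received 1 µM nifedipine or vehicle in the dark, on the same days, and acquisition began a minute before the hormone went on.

Does it matter that the preincubation went unrecorded? It would in fibroblasts or similar non-excitable cells, where nifedipine sometimes raises calcium unaided and the channels may be missing altogether. But ours are excitable cells with known L-type currents, so the standard design suits them.

I'll subtract the pre-hormone ratio, measure peak and plateau, and compare drug with same-day vehicle, counting each coverslip as one replicate. If nifedipine lowers the plateau, I'll report that L-type channels contribute to the sustained phase.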